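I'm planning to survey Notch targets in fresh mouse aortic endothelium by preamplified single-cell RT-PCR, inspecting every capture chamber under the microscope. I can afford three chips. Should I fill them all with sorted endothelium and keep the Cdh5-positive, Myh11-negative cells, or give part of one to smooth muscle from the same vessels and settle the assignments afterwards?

Most people would fret about two cells sharing a chamber, but your inspection largely covers that. My concern is that the first option fixes an absolute requirement before you've seen what true positives look like. If they fall short of the ideal, they vanish systematically. People tracking molecular motors meet this when they keep only beads drawing tidy circles, and lose many real rotors with fuzzy tracks.

Your fuzzy tracks would be endothelial cells with a little Myh11. In fresh aortic preparations that can be every one, though the evidence is slim and nobody knows why. Three full chips could yield no usable cells.

Take the second option, because Myh11 needs reading relative to genuine muscle. Plot both populations, and if a clear gap separates them, begin with a cutoff at the midpoint of their median Cts. Retain Cdh5-positive cells with a higher Ct or no signal. Reserve four assays for confirmation, expecting Gpr116 and Eltd1 in retained cells, and Lgr6 and Mrgprf mainly in the muscle.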